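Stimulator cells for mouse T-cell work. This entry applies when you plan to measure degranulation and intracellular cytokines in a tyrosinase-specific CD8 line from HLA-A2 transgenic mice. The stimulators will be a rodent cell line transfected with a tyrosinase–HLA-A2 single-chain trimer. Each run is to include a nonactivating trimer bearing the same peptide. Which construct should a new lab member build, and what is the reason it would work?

1. Build V152E first, with residue 1 being the start of the mature heavy chain. The conventional K66A stops many receptors, but a human hepatitis B-specific line responds in spite of it. V152E abolishes that response and also silences an HIV Gag-specific receptor. The preference over K66A rests on that one line.

2. Keep the tyrosinase peptide in the construct. You can only detect lost recognition in a complex that the cells would otherwise recognize.

3. Express mutant and wild type transiently, stain for total surface HLA-A2, and match the levels. Otherwise, a shortage of trimer could pass for silencing.

4. Incubate your mouse line with each transfectant and with untransfected cells, then read CD107a, IFN-γ and TNF. Three hours works with the human cells. Look for activation by wild type and an untransfected-level response to the mutant. This step matters most, because silencing is established for just two specificities with HLA-A*02:01 trimers on CHO cells, and your mouse receptors are not among them.

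5. If a response survives, screen other helix substitutions. Avoid the CD8-binding mutant D227K/T228A, whose silence depends on its neighbors. With abundant nonstimulatory HLA-A2 on the same cell, its cognate trimer activates the hepatitis B line.

6. Verify the result in stable clones, and keep the control on separate cells from the agonist. A nonstimulatory V152E trimer strengthens the hepatitis B line's response to a little agonist on the same cell, so it cannot be assumed inert.

Why V152E silences is not settled. It might remove a contact with the T-cell receptor, or it might alter how the peptide is displayed. The evidence concerns activation rather than binding, so do not describe it as a nonbinding mutant. You can proceed without knowing the mechanism. Add the construct to routine runs once your own line ignores it at matched expression on your own stimulators.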